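An inactive form of the enzyme Parkin gathers poorly on damaged mitochondria. Attach GST, a tag that pairs with itself, and it gathers visibly, probably because each docked molecule brings a companion. An observer could conclude that Parkin's activity is unnecessary for getting there.

In yeast, a mutant of the cell-cycle protein Net1 eases certain defects in finishing division, yet reportedly worsens them when tagged. The evidence is thin and the mechanism unknown. In both cases, a mutation's apparent effect depends on an accessory added to observe it.

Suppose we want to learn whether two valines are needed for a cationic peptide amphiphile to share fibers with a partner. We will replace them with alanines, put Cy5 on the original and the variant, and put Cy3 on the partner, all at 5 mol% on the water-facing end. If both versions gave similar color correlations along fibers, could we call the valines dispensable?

The design stacks a deliberate change on top of a label, and two alterations need not act independently. The alanines correspond to the mutations and Cy5 to the tags. The dye might supply contacts that the variant has lost, making useful valines look irrelevant. Dyes probably disturb each monomer's attractions and repulsions differently, though no general direction of error is known.

We could conclude only that these labeled samples score alike. Swapping Cy3 and Cy5 between amphiphiles can change both the average correlation and its distribution, even with sparse labeling far from the β-sheet segment. So make both conjugates of all three monomers and image both assignments, keeping the results separate.

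Then compare the pairs without dyes. Circular dichroism, which reports molecular packing, suggests mixing when a blend departs from the weighted average of its pure components. Hydrogen/deuterium exchange, followed for each monomer by mass spectrometry, should show converging kinetics in well-mixed fibers. Judge the valines by where those two measurements agree.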